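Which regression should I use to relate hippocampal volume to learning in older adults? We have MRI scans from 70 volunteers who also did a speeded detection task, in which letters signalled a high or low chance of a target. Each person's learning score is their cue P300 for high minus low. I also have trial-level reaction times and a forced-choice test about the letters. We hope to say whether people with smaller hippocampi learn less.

Check the score before fitting anything. The P300 enhancement may reflect using a letter to prepare on that trial. If volunteers with smaller hippocampi are more cautious, you could find an apparent learning deficit even though they know just as much.

Use correct detections, treating early and late trials, and aware and unaware volunteers, separately. Within each person, match every low-probability trial to the closest unused high-probability trial in time whose reaction time is within tolerance. Calculate mean(high − low) amplitude at tolerances of 5, 10 and 15 ms. Next, pair the fastest and slowest thirds of high-probability trials and calculate mean(fast − slow). Set both beside your current effect, with participant-clustered intervals.

If the first disappears while the second resembles your effect, relabel the score as cue use and regress forced-choice accuracy on volume instead, adjusting for age and head size. If the first survives all tolerances, you have support for cue sensitivity beyond speed. The literature is mixed, so see which holds in your sample.

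Avoid simply substituting individual matched scores. They rest on few trials, and matching favours people who ignore the letters.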